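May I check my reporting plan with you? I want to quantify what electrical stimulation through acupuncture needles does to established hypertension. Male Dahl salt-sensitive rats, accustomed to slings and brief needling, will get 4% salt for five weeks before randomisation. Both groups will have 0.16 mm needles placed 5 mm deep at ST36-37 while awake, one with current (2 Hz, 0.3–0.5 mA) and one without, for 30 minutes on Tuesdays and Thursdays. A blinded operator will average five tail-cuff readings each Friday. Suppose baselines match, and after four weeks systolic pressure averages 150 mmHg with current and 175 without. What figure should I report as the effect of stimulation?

We can write down 150 minus 175, and then ask how that subtraction could mislead us despite matched baselines and a blinded operator.

One thing these groups cannot reveal is whether needling alone changes pressure. Needles at ST36-37 can excite sensory nerves without current, although fine needles left still should provide much less input than 30 minutes of repeated pulses. Suppose, for illustration, that they lowered pressure by 5 mmHg, so untreated rats would have reached 180. The whole procedure would then be worth 30 mmHg, but adding current would still be worth 25. Since we are asking what electrical stimulation through the needles does, identical needling without current is the right comparator. Even a sizeable needling effect would leave that answer intact.

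We should also work back from the tail cuff, which measures pressure in a restrained animal. Could stimulation merely change how the rats react to restraint, or briefly alter tail blood flow? That would have to produce a 25 mmHg difference a day after the last session, between groups that were both accustomed to slings and handled alike. A small contribution is possible, but an artefact of that size is unlikely with such mild current. The Friday readings also put us well beyond the immediate response to stimulation, although they do not tell us whether the full effect lasts until Tuesday.

We should report that electrical stimulation lowered systolic pressure by 25 mmHg relative to needling without current, with a confidence interval calculated across rats. That is 150 versus 175 mmHg, or about 14% lower, measured by tail cuff roughly a day after treatment at four weeks. We should describe it as a between-group difference, since it may include prevention of a further rise as well as a fall from baseline. No correction for the sham is needed.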